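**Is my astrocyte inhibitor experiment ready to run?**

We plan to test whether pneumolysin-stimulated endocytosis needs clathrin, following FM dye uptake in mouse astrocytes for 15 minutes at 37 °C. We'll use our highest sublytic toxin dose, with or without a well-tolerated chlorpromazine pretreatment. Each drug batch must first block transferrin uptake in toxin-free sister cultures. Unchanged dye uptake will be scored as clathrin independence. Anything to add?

**Best answer**

Most people would ask whether the drug is active, but your transferrin test covers that.

My concern is that each treatment is approved separately, while the conclusion comes from cells receiving both. A cell just coping with one stress may be injured by a second, and injury may raise an uptake signal, possibly through leakage or membrane repair.

Your toxin dose leaves little margin, and chlorpromazine itself inserts into membranes. A real block could be hidden, and you would wrongly score the route as clathrin-independent. Transferrin without toxin cannot reveal this.

The evidence is limited and the mechanism unproven, but in glia chlorpromazine inhibits uptake at a low pneumolysin dose, whereas at higher doses it increases cytotoxicity and fails to inhibit. So add several toxin doses, reaching well below your present one. At each, run vehicle, drug, toxin and the combination, and count propidium iodide-positive cells as a fraction of all cells during those 15 minutes. Interpret only doses where toxin still stimulates uptake, permeabilization stays below about 5%, and the drug adds no damage.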